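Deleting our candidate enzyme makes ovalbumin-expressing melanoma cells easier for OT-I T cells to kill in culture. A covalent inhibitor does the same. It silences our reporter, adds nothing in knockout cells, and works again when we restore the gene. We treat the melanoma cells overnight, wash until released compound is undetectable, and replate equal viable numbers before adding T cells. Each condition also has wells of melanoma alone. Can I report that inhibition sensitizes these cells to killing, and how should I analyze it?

Yes. Trouble arises when an inhibitor also reaches leukocytes, as in a dosed mouse. It can then pass your controls and slow growth while reducing the infiltration that deletion increases. Your washout means that only the melanoma cells encounter the compound, so analyze as usual.

For each condition, calculate killing = 1 − (live targets with T cells / live targets without them). Compare inhibitor with vehicle across independent experiments, and report sensitization in culture. Evidence for reversal in animals is mixed, so check infiltration and immune dependence yourself if you later dose mice.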